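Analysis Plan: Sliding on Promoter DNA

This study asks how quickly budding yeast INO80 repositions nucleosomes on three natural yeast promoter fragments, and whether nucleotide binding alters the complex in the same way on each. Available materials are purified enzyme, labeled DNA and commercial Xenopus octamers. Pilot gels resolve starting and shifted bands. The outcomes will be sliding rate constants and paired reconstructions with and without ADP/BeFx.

All primary analyses will use nucleosomes containing yeast H2A, H2B and H3, with Xenopus H4 as an established substitute. The commercial octamers could understate rates by a factor of several dozen and obscure nucleotide-driven rearrangements. Flank-length dependence will not count as validation, because it persists with mismatched histones. Since the size of the species effect is known only for artificial positioning DNA, we will measure the yeast-to-frog rate ratio on each promoter under identical, saturating, single-turnover conditions. Conclusions about nucleotide binding will rest on matched substrates alone.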